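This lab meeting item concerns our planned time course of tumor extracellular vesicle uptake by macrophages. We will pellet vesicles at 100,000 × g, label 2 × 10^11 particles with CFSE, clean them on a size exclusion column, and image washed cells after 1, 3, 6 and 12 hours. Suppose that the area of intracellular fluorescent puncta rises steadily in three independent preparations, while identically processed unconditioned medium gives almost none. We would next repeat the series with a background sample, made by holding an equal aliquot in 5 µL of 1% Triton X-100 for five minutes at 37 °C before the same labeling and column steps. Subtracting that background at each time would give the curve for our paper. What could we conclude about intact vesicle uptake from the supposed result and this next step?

Rising puncta would tell us that macrophages accumulate labeled material from conditioned medium. The column and medium control argue against free dye and medium components, but cell-derived protein aggregates could pellet, take up CFSE and elute with vesicles. Three preparations would reproduce that contamination too.

Triton should help if it destroys vesicles while sparing aggregates, but do we have enough? Our 5 µL at 10 µg/µL contains 50 µg, and 50 µg divided by 625 g/mol is 80 nmol. Assuming 100 nm vesicles, two leaflets provide 2 × 4π × 50² ≈ 63,000 nm², which at 0.63 nm² per lipid gives 100,000 lipids. Then 2 × 10^11 × 10^5 = 2 × 10^16 molecules, and dividing by 6 × 10^23 per mole gives about 33 nmol.

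We therefore have roughly 80/33 ≈ 2.4 detergent molecules per lipid. That is marginal for membranes rich in cholesterol and sphingolipids, despite the familiar 1% concentration. The estimate is rough, but surviving vesicles are a real risk, and subtracting their signal would erase genuine uptake.

Conversely, a dark background could arise because Triton also disperses nonvesicular material, or because residual detergent impairs the macrophages. Even perfect lysis would not show that vesicles remain intact inside cells, since labeled fragments can also form puncta. Nor need puncta areas add linearly, as different cargoes share endosomes.

We could thus conclude that cell-derived material accumulates, plausibly including vesicles, but the subtracted curve would not measure intact vesicle uptake. I am confident of that limit, and unsure how complete lysis would be. We should show both curves unsubtracted, expecting a lower one after Triton, and describe the difference as detergent sensitivity. Beforehand, we should establish lysis with a much larger detergent excess at this particle load, and check that a detergent-only column eluate leaves uptake of untreated vesicles unchanged.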